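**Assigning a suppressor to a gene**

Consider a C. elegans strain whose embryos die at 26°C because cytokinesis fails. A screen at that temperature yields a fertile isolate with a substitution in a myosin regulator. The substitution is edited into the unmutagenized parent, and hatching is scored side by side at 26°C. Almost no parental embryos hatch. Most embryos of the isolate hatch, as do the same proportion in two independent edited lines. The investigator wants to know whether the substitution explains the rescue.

The substitution is sufficient for rescue, and the comparison at 26°C can be read at face value.

A rebuilt suppressor can mislead when the original isolate owed part of its survival to other variants. Separated from those helpers, the allele may restore too little function for embryos to hatch at the screening temperature. A rebuilt line that falls well short of the isolate therefore calls for assays in half-degree steps toward milder conditions. Here, however, both edited lines hatch as well as the isolate. There is no shortfall for helpers to explain, and a temperature series is unnecessary for establishing causality.

The analysis proceeds in the ordinary way. Express each mother's hatched embryos as a fraction of those she laid, and present the values for all four strains at 26°C. Agreement between independent lines makes an incidental editing change an unlikely explanation. Reverting the substitution in the isolate tests whether it is also necessary there, and placing it in wild type measures its own cost. Where imaging is practical, confirm that cytokinesis now completes.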